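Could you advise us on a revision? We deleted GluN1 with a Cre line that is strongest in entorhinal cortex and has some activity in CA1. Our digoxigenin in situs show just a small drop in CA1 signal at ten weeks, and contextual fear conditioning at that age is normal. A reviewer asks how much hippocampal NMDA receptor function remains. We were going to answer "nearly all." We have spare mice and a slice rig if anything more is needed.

Data like yours can arise when Cre deletes both alleles in some neurons and leaves others expressing. The expressing cells probably dominate the nonlinear stain and may sustain conditioning. Around half the cells can lack NMDA currents this way, although that estimate has limited support and your line may differ.

Use the rig to classify cells individually. Sample across CA1 in several ten-week-old mice of each genotype. Hold neurons near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers, record spontaneous events, and apply 20 µM NBQX. Positive cells retain slow events that 50 µM D-AP5 then abolishes. Negative cells start with clear, fast events and fall silent in NBQX. Verify faster rise and decay in negatives using the twenty largest events over two minutes, and require essentially all floxed control cells to be positive.

Send the reviewer the fraction lacking synaptic NMDA currents, with animal numbers and an exact binomial interval, accounting for clustering. A mean current would conceal the mixture. Describe the conditioning simply as preserved performance.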